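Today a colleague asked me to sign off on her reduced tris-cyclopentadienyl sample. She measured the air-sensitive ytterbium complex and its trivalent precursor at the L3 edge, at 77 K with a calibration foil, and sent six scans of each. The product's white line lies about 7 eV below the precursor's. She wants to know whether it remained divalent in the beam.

Can I trust peak position here? It becomes a weak test when reduction adds a diffuse 5d electron, as in the corresponding holmium or erbium complexes. Their white lines move by 1 eV or less, so intact material looks oxidized and I would need to check for a lost shoulder in the second derivative.

But her metal is ytterbium. Yb(II) is 4f¹⁴5d⁰, and an added 4f electron lowers the white line by 7–8 eV. That matches her shift and separates the two oxidation states clearly. Yb(II) also keeps the shoulder, so its presence would say nothing about damage.

I'll do the ordinary comparison, then. After aligning the foil scans and normalizing, I'll overlay product and precursor and look for a trivalent peak 7–8 eV above the product's white line. I'll also compare scan one with scan six to see whether intensity grows there.

If the lower peak dominates and stays steady, I'll tell her the sample remained predominantly Yb(II). I'll report any peak at the precursor's position as trivalent contamination, and any growth as oxidation during measurement.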